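Light scattering is used to find additives that protect proteins from freezing. You thaw the sample and hope for a flat trace. But a little soap-like additive can flatten it by halting the growth of aggregates that have already formed. Spin the tube, and you find that hardly any protein was saved.

Now consider bacterial spores given a plasmid for a fluorescent surface protein. Almost all retain its resistance marker, yet many don't glow. Nobody knows exactly why, but glowing also requires the protein to be made, to mature, to assemble and to stay attached.

The mechanisms differ, but each reassuring signal leaves requirements untested. Treat it as the outcome and you claim too much. Try that on a parasite.

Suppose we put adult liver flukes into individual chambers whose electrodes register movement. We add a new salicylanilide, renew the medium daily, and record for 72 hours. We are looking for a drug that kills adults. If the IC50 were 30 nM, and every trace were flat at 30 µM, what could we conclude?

Here is another flat trace, and it says only that movement has ceased. Death is the further requirement, as solubility was for the protein and fluorescence for the spore. If we equate the two, we may promote a paralysing drug as a lethal one.

Doesn't a thousandfold excess settle it? No. Juvenile flukes can remain alive for days, entirely still, at just such a multiple of the motility IC50. Neither the completeness nor the potency of immobilisation estimates killing. For adults this is grounds for suspicion, and they need their own test.

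So report motility inhibition with an IC50 of 30 nM, and survival as undetermined. Then test those same worms independently, for instance with fluorescein diacetate and propidium iodide, first establishing that the dyes distinguish untreated from killed adults. Say "flukicidal" only if that test confirms death.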